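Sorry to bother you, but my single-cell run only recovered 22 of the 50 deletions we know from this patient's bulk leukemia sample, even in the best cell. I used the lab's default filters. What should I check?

Check allelic dropout first. Recovering 22 of 50 (44%) isn't unusual for an amplified single cell, particularly with MDA and strict filters. The quickest test is to open the 28 missing sites in IGV alongside the bulk.

If there are few reads, or nearby germline het SNPs show only one allele, it's coverage or dropout. More sequencing helps when depth is low and duplicates are few, but it won't restore an allele that never amplified. For that, combine cells from the same clone, or use PTA next time.

If deletion reads are present, see which filter rejected them. Defaults meant for discovery may demand a nearby phasing SNP, or subtract anything seen in the bulk. If they demand perfect linkage to that SNP, try allowing one reference-looking read on the deletion haplotype (but no deletion reads on the other), since misalignment can produce one at a real deletion. Make sure the matched normal isn't the leukemia sample or blood containing blasts. For known deletions, genotype the sites directly, accepting two or three supporting reads, and check that threshold against normal cells.

If both haplotypes are well covered with no deletion, the cell probably lacks it. Bulk mixes subclones, so recalculate using only clonal deletions, those with an allele fraction near half the blast fraction in diploid regions. Some weak bulk calls may also be false.

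Finally, measure recovery of germline het deletions in the same cell, with normal subtraction off. That gives you a realistic target for the clonal ones.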